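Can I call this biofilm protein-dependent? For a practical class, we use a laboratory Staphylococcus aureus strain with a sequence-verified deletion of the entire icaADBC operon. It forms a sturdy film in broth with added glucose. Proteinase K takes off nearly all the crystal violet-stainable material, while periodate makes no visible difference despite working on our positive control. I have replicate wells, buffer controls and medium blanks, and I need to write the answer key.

A hasty answer of "PNAG undetermined, possibly mixed" would leave open something your strain has already settled. Your reading is right.

That cautious label belongs to staphylococci that might make the polysaccharide PNAG. In S. epidermidis, a film can depend on both PNAG and protein yet withstand periodate, probably because the oxidized chains remain uncut. A successful positive control does not exclude this. Reports vary, with some laboratories finding no such resistance, so anyone using a potential producer should check by comparing periodate with the PNAG-cleaving enzyme dispersin B.

Your strain has lost the whole operon needed to synthesize PNAG. It cannot have a hidden PNAG scaffold, so build the key around the ordinary procedure.

1. Wash the biofilms and assign replicate wells to each reagent and its matching buffer.
2. Incubate one set for two hours at 37°C with 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5.
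3. Incubate another for the same time and at the same temperature with 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5.
4. Rinse, stain with crystal violet, wash away excess stain, dissolve the bound dye and read the absorbance.
5. Subtract the medium blanks and make sure the buffer-treated films give a signal comfortably above background.
6. Work out percentage removal as 100 × (1 − treated/control), pairing each reagent with its own buffer.
7. Count a treatment as effective when its removal clearly exceeds the spread among replicates.

For the pattern you describe, the key can read: "Under these growth conditions, the biofilm is protein-dependent and PNAG-independent. Proteinase K detaches it, and the strain cannot synthesize PNAG." Have students state the medium, since matrix composition changes with growth conditions. Your existing wells are enough to support that answer.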